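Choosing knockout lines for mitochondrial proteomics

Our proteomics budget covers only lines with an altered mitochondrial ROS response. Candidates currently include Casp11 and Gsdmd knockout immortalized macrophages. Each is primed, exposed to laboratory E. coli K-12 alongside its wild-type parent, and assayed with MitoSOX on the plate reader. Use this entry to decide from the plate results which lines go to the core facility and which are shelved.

A quick ranking could shelve the very lines we want. When parental cells undergo pyroptosis, they stop contributing fluorescence, so a surviving knockout with half the ROS per cell can look normal if half the parental cells are lost.

1. Plate every line with and without stimulus, each with and without 5 mM glycine. Glycine prevents rupture but permits gasdermin D pore activity, separating the biology from the cell loss.

2. Begin glycine one hour ahead of stimulation. Include it in all replacement media, stain, washes and reading buffer so that protection does not lapse.

3. Collect supernatant before staining, initially at six hours, and assay lactate dehydrogenase (LDH). Percent release equals 100 × (sample − unstimulated)/(fully lysed − unstimulated). Do not substitute SYTOX, which enters unruptured cells through pores.

4. Proceed only if glycine brings parental release near knockout release. The whole selection rests on this check. If it fails, shorten the exposure or lower the stimulus. The approach has little validation behind it, so repeat the check for each trigger.

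5. Load 2 µM MitoSOX at 37°C for 30 minutes. Wash gently to retain cells, then read in imaging buffer at 510/580 nm.

6. Count and image cells. Glycine cannot remedy detachment or apoptosis, and permeable cells with depolarized mitochondria may show misleading nuclear staining.

7. Verify that glycine leaves resting fluorescence alone and that 20 µM MitoTEMPO, given an hour before stimulation, lowers the response. These controls help attribute the signal to mitochondrial ROS.

8. Subtract blanks and divide by unstimulated wells of the same line and glycine condition. Across independent experiments, use the two-way ANOVA interaction to ask whether protection changes each genotype difference.

9. Submit lines that differ reproducibly from the parent once lysis is matched, even if they looked normal without glycine. Give lower priority to those that still match. Selection does not establish direct mitochondrial damage, since plasma membrane pores could also explain the difference.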